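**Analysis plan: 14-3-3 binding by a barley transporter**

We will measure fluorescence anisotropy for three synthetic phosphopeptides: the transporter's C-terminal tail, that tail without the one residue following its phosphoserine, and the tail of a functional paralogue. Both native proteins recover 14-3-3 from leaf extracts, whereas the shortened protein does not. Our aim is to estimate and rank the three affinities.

**Expectation.** The shortened peptide's provisional Kd will be 3 to 25 times its parent's. We will not rank it last by default, because the paralogue may be weaker still. This range comes from very few channel tails, so our titrations must establish whether it applies in barley.

**Rationale.** Recovery from extracts depends on occupancy, roughly f × P/(Kd + P), for phosphorylated fraction f and excess partner concentration P. Truncation can reduce both factors, so an empty lane is compatible with substantial binding by fully phosphorylated peptide.

**Affinity.** We will titrate 10 nM labelled peptide with 1 nM to 100 µM protein, piloting several barley isoforms alongside unphosphorylated controls. We will fit anisotropy = baseline + amplitude × P/(Kd + P) and rank peptides within each isoform.

**Phosphorylation.** We will determine f separately on phosphate-affinity gels, with phosphatase-treated and serine-to-alanine controls, and compare early kinase reaction rates.

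**Interpretation.** If the deletion binds at least as tightly as the paralogue, we will reject weak affinity as the sole explanation.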